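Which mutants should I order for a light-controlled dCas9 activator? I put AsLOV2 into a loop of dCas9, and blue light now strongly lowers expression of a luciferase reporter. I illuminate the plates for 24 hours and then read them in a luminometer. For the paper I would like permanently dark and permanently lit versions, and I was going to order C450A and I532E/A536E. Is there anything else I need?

Best answer: Order Q513L, in full-length phototropin numbering, as your first dark-state control.

A day of accumulating luciferase can magnify a small leftover response. In a switch with a range above a hundredfold, C450V and I532E/A536E can each still change about twentyfold, and their dark activity may be reduced too. Cysteine-free domains may signal through flavin photoreduction, although that explanation is unproven here, and the helix mutations only partly mimic light. C450A blocks the same step as C450V, so do not presume it is better. Q513L disrupts the glutamine linking the flavin to the Jα helix and can remove the response.

1. Plate cells with Q513L, your parent switch, the activator lacking AsLOV2 and any other mutants you order. Include plain cells and at least three replicates.
2. Keep one set dark and illuminate the other for all 24 hours at your real intensity.
3. Use luminometer settings that cover the parent's entire range. Allow for tenfold or greater changes from the conventional mutants.
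4. Take the plain-cell reading as background and calculate (dark − background)/(light − background).
5. Accept a dark control only when its ratio is near one and its absolute signal resembles the unilluminated parent's. A broken activator also scores one.
6. If a mutant responds while the activator lacking AsLOV2 does not, suspect continued switching before blaming light damage.
7. For lit-state measurements taken minutes after the lamp goes off, use pre-illuminated V416L, which needs over an hour to recover. First confirm that it reaches the lit output in cells. It is not a permanent lock.

Judge all of this with the reporter itself, because a small change in binding in vitro can accompany a huge change in expression.

This advice rests on limited evidence from a different fusion, and results elsewhere are mixed, so let those plates decide for your construct.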